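Metabolite profiling can be used to find the natural molecule through which a drug acts. Investigators usually test whatever rises most in treated cells. Yet the active molecule can fall there, possibly because it is exported into medium that dilutes it beyond easy detection.

Uptake assays measure a transporter by the uridine found in cells after it is switched on. Blocking the other transporters should lower the background, but can raise it, possibly because uridine, including the cells' own, can no longer escape.

In both cases, what a cell holds depends on what it lets go.

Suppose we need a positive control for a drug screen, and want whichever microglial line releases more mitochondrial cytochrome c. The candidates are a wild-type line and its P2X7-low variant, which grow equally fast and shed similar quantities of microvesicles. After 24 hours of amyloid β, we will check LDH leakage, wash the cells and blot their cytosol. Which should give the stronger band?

Here too, the contents of one compartment are being read as the flow into it. Wherever exits differ, a sample that empties quickly looks unproductive and one that retains its contents looks busy. Wild-type microglia correspond to the cells losing their metabolite, and the variant to those trapping uridine. Expect similar bands, or even a stronger one from the variant, although the wild type loses more from its mitochondria. We could choose the wrong control.

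That direction is a particular fact about these cells. Amyloid-treated microglia appear to export cytochrome c in microvesicles, with loading dependent on P2X7, though the evidence is limited. Choose the line by blotting mitochondrial fractions, normalising to VDAC, and calculating percentage loss against each line's untreated control. Even if LDH is low, clear the medium at 800 × g for 10 minutes, pellet vesicles at 10,000 × g for about 30 minutes, and blot them for cytochrome c.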